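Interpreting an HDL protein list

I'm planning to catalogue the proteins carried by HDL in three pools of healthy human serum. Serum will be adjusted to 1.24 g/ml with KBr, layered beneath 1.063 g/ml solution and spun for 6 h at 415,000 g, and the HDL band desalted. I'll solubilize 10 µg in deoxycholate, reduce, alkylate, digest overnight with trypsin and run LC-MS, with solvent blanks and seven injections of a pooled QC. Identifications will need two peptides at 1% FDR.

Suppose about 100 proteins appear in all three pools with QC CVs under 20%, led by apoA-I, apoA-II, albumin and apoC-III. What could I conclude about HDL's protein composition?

If this catalogue proved wrong despite clean blanks and tight QC values, the fault would probably precede digestion. Blanks reveal carryover, QC injections establish measurement precision, and the peptide criteria establish that a protein was in the tube. None tests whether it was attached to HDL, and a contaminant brought along by the isolation would recur in all three pools.

The vulnerable step is the single spin. HDL floats out of serum containing roughly 70 mg/ml protein, of which only about 1.5 to 2 mg/ml belongs to HDL. With no second flotation, diffusion and band collection readily carry some free protein along, and desalting does not remove it. Just 0.5% carryover would supply roughly 15 to 20% of the recovered protein, enough for LC-MS to identify dozens of ordinary serum proteins. Albumin ranking near the top suggests that this has happened, even though a little can bind HDL. Lipoprotein(a), dense LDL and some vesicles also overlap HDL in density and can contribute their own proteins.

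The opposite error is also plausible. Concentrated KBr and high centrifugal force strip loosely bound proteins from HDL. That is unlikely to erase the major apolipoproteins, but it can alter their proportions and remove minor passengers, so absence from the list is weak evidence.

The supported conclusion is that about 100 proteins are reproducibly detected in an HDL-enriched density fraction. ApoA-I, apoA-II and apoC-III confirm that HDL was recovered, but a substantial part of the remaining list is probably co-isolated, so it cannot be called 100 HDL-carried proteins. Assigning them requires showing that each keeps its ratio to apoA-I through an independent separation, such as size exclusion followed by apoA-I immunocapture with a control antibody. Processing lipoprotein-depleted serum through the same spin would also show which proteins reach that position without HDL.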